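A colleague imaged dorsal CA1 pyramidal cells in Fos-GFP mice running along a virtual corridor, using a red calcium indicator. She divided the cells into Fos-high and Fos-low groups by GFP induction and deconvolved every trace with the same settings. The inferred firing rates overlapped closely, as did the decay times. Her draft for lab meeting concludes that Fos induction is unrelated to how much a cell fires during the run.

These data point towards more firing, or differently patterned firing, in the Fos-high group. Shared settings assume that a spike is equally bright in both groups. In slices, however, Fos-induced CA1 pyramidal cells give smaller transients per spike, despite similar kinetics and intrinsic electrophysiology. Her pipeline probably undercounts their spikes, and matching decay times cannot rule that out.

She should patch neighbouring induced and non-induced cells in current clamp and image known spike counts, including bursts, with her own indicator and expression method. Dividing the Fos-high integrated ΔF/F per spike by the Fos-low value gives g. If responses are roughly linear, the firing ratio is the in vivo high-to-low ratio of integrated ΔF/F per second divided by g. There is no established value to borrow, and the slice evidence is limited to a few young mice of one reporter line.

Until then, the draft should say: "Inferred rates were similar, but Fos-high cells may fire more, because induced cells give smaller spike-evoked transients ex vivo."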